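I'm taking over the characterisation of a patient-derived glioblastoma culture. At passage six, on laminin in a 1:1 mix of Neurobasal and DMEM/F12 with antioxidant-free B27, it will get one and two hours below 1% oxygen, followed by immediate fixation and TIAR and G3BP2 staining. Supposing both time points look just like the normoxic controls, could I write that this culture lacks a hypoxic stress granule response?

That sentence would attribute to the cells something I had observed in only one environment. Whenever the surroundings supply a substance that opposes a response, being unable to respond and being prevented from responding give the same picture.

So what would be in the dish? The B27 sounds reassuring, but its label says nothing about the base media. Neurobasal brings about 0.23 mM sodium pyruvate and DMEM/F12 about 0.5 mM. I could be describing a false negative as a property of this patient's tumour. All I could honestly write is that no granules appeared in this medium at these times.

Pyruvate is capable of preventing granule formation in acutely hypoxic glioblastoma cells. Its antioxidant action is only a candidate explanation, and I don't know what concentration inhibits this culture. To test the larger claim, I need to rinse cells into serum-free, high-glucose DMEM with glutamine and without pyruvate, wait about an hour, and repeat both exposures. I'll set that beside the original medium and a 1 mM pyruvate add-back, each with normoxic controls, scoring at least 100 cells per condition in triplicate. A responsive culture may then show granules in most cells. If they appear only in the hypoxic, pyruvate-free wells, I'll report an intact response that pyruvate suppresses.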